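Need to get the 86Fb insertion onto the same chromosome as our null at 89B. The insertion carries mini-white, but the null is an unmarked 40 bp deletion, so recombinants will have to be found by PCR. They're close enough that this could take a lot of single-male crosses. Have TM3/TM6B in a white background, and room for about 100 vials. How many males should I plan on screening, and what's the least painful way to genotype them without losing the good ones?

Plan on 60 to 70 mini-white males. The interval from 86F to 89B is roughly 7 cM, so expect four or five recombinants. Even at 5% recombination, 60 males give you a 95% chance of at least one.

In a white background, cross insertion/null virgin females to TM3/TM6B males. Pick sons with coloured eyes over TM6B, and put each in a numbered vial with three TM3/TM6B virgins. Once you see larvae, after four or five days, remove the father for PCR, since his chromosome is now safe in the vial.

Squash each male in 50 µl of 10 mM Tris pH 8.2, 1 mM EDTA, 25 mM NaCl and 200 µg/ml fresh proteinase K. Incubate for 30 minutes at 37°C, inactivate for three minutes at 95°C, and use 1 µl per reaction. Flanking primers giving about 200 bp from wild type and 160 bp from the deletion resolve well on 3% agarose. Everything fits on one plate, including heterozygous null, wild-type and water controls, so pooling isn't worth it.

Keep two or three independent vials whose fathers gave both bands. Intercross their coloured-eyed progeny carrying TM6B, which lets you recognize homozygous larvae later as non-Tubby. Confirm both the deletion and the insertion in the finished stocks.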